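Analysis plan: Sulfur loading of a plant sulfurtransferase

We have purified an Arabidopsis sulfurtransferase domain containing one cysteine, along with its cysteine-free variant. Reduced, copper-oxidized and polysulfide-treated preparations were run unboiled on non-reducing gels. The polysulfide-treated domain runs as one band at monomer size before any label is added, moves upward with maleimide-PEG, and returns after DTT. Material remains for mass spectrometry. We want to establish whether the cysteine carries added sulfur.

Read the reversible shift in the usual way, as support for a persulfide or longer sulfur chain on the monomer. That reading becomes unsafe when polysulfide has joined subunits through a bridge that breaks during labeling, because a covalent dimer can then yield the same shifted band. Our treated domain is already monomeric without label, so there is no dimer to account for. Its single cysteine also excludes a bridge within the subunit.

The analysis will proceed as follows.

1. We will document the preparation conditions. Any repeat will start from 20 µM protein at pH 8, incubated for 15 minutes at 30 °C with 1 mM DTT, 5 mM CuCl₂ or 0.5 mM polysulfide.
2. For each preparation, we will compare protein alone, protein with 1–5 mM maleimide-PEG, and labeled protein subsequently given excess DTT, in adjacent non-reducing lanes without boiling.
3. We will check the controls. Reduced protein should keep its PEG after DTT, because an ordinary thiol forms an adduct that DTT does not cleave. The cysteine-free variant should not shift. Any copper-induced dimer that survives labeling but yields to DTT is consistent with a disulfide.
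4. We will score PEG that DTT removes from the polysulfide-treated domain as evidence of added sulfur on its cysteine.
5. We will measure intact mass with and without iodoacetamide, covering the monomer and dimer ranges. Each sulfur contributes 32 Da and each alkylation 57 Da, so a trapped persulfide should appear 89 Da above the unmodified domain. Further increments of 32 Da would indicate longer chains, which the gel cannot distinguish.

Provided the controls behave as expected, we will report a sulfur-modified monomer and use the masses to describe chain length. No correction for crosslinking is needed.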